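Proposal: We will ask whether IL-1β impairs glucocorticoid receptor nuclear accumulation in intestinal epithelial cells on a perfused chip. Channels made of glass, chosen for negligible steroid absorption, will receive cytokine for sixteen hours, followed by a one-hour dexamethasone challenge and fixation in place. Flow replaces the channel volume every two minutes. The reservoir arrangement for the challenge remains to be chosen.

Review: Loss of steroid into the device is the familiar objection, and the glass channels answer it.

However, when treatments arrive in sequence, delivering the second can remove the first. A long exposure doesn't ensure a lasting effect, so the response may recover while it is being measured.

Switching to a steroid-only reservoir would flush out IL-1β within minutes, and could make susceptible cells appear unaffected.

In a lung epithelial line, nuclear receptor drops by about 30% only when overnight IL-1β continues through the challenge, with neither phase clearly sufficient alone. As the mechanism is unknown, this is only a suspicion for intestinal cells. I recommend a challenge reservoir containing dexamethasone plus IL-1β at its overnight concentration. Include channels given cytokine only before, only during, and never, all switched identically. Comparing the continuous and washout channels should reveal whether the cytokine has to keep flowing.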